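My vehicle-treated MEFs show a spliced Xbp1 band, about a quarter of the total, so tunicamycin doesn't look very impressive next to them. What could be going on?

Most likely your MEFs are mildly stressed by their culture conditions. Some basal splicing is normal, but a quarter is on the high side. I'd consider these causes, in order:

1. The cultures are dense or the medium is spent. MEFs use glucose quickly, and running short impairs glycosylation. Seed so they are 60 to 70% confluent at harvest, and give fresh, warm medium a few hours before dosing.

2. The cells were plated too recently, which I'd check first if you seed and treat on the same day. In some fast-spreading cells, replating alone triggers splicing that peaks around six hours and settles within a day, with or without trypsin. MEFs may do the same, so seed at least 24 hours before dosing.

3. The vehicle or handling is contributing. Keep DMSO at or below 0.1%, use a fresh aliquot that has never shared a tip with tunicamycin, and lyse directly in the dish straight from the incubator.

4. The gel is overstating splicing. Spliced and unspliced strands form a hybrid, usually running above the unspliced band, which can confuse band assignment, and a saturated unspliced band inflates the spliced fraction. Use about 25 to 28 cycles, a 3% gel and an unsaturated image. PstI cuts only the unspliced product, but hybrids resist it too, so don't count everything uncut as spliced.

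5. The cells have a high baseline. Mycoplasma, late passage in primary MEFs, or selection antibiotics could contribute. Test for mycoplasma, drop any selection during the experiment and thaw an early vial.

To separate these in one plate, compare untreated and vehicle wells from both sparse, freshly fed cultures and your usual ones. Improvement with feeding and lower density points to culture, while a band that rises only with vehicle implicates the solvent. If you normally dose within a day of plating, add subconfluent wells seeded 48 hours earlier as a resting baseline. Include no-RT and water reactions to exclude PCR carryover.

Check the top of your range on the same plate. Tunicamycin at 2 to 5 µg/mL for four to six hours should give mostly spliced product, and splicing can fall again by the next morning. If 300 nM thapsigargin does much better, replace the tunicamycin stock.

If the baseline persists in healthy cells, accept it and report percent spliced, since starting at 25% caps that measure at fourfold. Adding qPCR for Xbp1s, Chop and BiP should show the response more convincingly.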